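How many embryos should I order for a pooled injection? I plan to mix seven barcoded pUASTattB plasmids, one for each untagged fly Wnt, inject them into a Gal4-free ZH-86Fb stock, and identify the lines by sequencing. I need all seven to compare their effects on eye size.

Normally you would scale up until every barcode appeared, but Wg, Wnt2, Wnt4, Wnt6 and Wnt10 in that backbone can kill without Gal4, probably through promoter leak. Extra embryos, dilution and cooling then won't help. In pJFRC81-Insulated-GGA at your site, all seven give lines. Experience varies between labs, and some do recover Wg lines with pUASTattB, so compare each construct's survival and founder count with a harmless control in one batch. Pooling would hide which plasmid was responsible for any deaths. Move all seven into the insulated vector and inject them separately.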